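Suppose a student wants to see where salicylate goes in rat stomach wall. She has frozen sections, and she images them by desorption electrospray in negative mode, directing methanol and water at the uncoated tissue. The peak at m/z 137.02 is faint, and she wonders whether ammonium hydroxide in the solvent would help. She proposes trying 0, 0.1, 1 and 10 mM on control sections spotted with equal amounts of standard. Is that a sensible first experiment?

She should run the tenfold series as proposed. Have her measure three spots per level, holding flow and sprayer geometry constant and flushing between solvents. She then divides each mean intensity by the additive-free mean, checks the background, and refines around any level whose gain exceeds the scatter. Repeating the plain solvent at the end will reveal drift.

Now, some of you will remember that broad steps can mislead in salicylate imaging. That happens in MALDI, when peracetic acid is sprayed with norharmane. There, the benefit occupies a small range around 5 mM, and twice that amount does harm. The signal follows the size and evenness of the matrix crystals, so you test closely spaced concentrations and put the coated tissue under a microscope.

But look at what our student is analyzing. Her tissue is uncoated, and her ions come from charged droplets. There is no matrix whose crystallization the additive could disturb. Her first job is to find the right order of magnitude, and a geometric series does that with few sections.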